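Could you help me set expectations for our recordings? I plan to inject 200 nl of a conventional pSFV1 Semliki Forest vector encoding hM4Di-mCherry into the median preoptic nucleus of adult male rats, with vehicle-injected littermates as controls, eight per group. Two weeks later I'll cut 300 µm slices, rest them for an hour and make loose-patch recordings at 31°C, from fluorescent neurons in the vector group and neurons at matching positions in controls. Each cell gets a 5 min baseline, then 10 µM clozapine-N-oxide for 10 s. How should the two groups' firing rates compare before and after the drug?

On the face of it, the groups should fire similarly at baseline, and clozapine-N-oxide should then slow only the hM4Di neurons, since the receptor couples to Gi and opens potassium channels.

That assumes the fluorescent neurons are healthy before the drug arrives. Some agonist-independent receptor activity is possible, but the much larger concern is the vector. Conventional pSFV1 cannot spread, yet its RNA replicates vigorously inside each infected cell and shuts down host protein synthesis. Expression peaks within roughly a day or two, and neurons deteriorate over the following days. Your two-week interval is far beyond that useful window. Vehicle-injected rats share none of this damage, and normalizing to baseline cannot correct for recording from dying cells.

I would therefore expect few or no healthy fluorescent neurons, with debris and gliosis at the injection site. Any labeled survivors may be silent or fire abnormally, so neither their baseline nor their drug response would be representative. Control neurons should fire normally and change little with the drug.

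The expectation of matched baselines followed by selective inhibition does not hold for this design. Switch to an AAV carrying hM4Di-mCherry, allow about three to four weeks, and use AAV-mCherry in the controls. If you bath-apply the drug, give it for a few minutes so it equilibrates through the slice. You can then reasonably expect similar baselines and reduced firing in the hM4Di group alone.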